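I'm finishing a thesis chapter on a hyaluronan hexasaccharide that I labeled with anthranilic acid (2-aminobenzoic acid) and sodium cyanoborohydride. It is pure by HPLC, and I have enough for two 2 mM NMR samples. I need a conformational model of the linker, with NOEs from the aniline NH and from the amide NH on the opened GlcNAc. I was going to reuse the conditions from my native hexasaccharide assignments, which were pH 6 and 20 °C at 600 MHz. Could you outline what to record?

Change the pH before you commit to a long NOESY. Your old conditions suit sugar amides, but the aniline NH may be broad or missing there, probably because protonation drives its exchange even in mildly alkaline water. Textbook rates would send you to pH 7.5 or 8 and warn that the amide vanishes above 9. In this linker, however, the amide can still give restraints at pH 9.4, and that is your best first guess. It is based on just one compound, so test it on yours.

1. Make up one sample in 95% H2O and 5% D2O.
2. At 20 °C, take 1D spectra at pH 6, 7, 8 and 8.5, then about every 0.2 units up to 10, including 9.4. Keep going even after the aniline first appears.
3. Watch the two linker NH signals themselves, as the intact residues' amides are unreliable guides. An exchange rate k broadens a line by roughly k/π hertz. Run the NOESY at whichever pH gives the best signal for the poorer of the pair. If that is still marginal, cool the sample and repeat the nearby points.
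4. Hold your second sample at pH 6, and assign proton and carbon shifts in both at the same temperature. Close agreement supports one conformation across the range. If the shifts differ substantially, say in your chapter that the model may apply only in base.
5. Compare your pH 6 shifts with your native assignments, and use known conformations for residues that have not moved. Give the opened residue its own NOEs and three-bond couplings, and fit an ensemble, expecting to need several conformers.
6. Measure the NH shifts at several temperatures. A shallow slope for the aniline suggests that it is hydrogen-bonded to the ortho carboxylate.

Keep your native hexasaccharide out of the alkaline series, since reducing sugars can epimerize or degrade. If you later switch labels, especially to the 3- or 4-amino isomer, screen again.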